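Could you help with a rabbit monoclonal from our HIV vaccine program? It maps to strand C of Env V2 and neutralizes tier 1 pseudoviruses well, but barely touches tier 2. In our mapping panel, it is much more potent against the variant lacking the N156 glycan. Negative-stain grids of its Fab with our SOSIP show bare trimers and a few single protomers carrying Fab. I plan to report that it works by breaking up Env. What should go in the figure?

Hold that conclusion. Your Fab may need occluded-open Env, whose protomers rotate outward while staying assembled. Closed trimers would hide its epitope, leaving only stray protomers to bind. Better neutralization without N156 is your clue, because that glycan stabilizes the apex, and removing it can make intact complexes readily visible.

1. Reconstruct the Fab-protomer particles and superimpose them on closed and occluded-open models. Look for clashes confined to the closed one.
2. Make an N156Q SOSIP, keeping N160 and the other stabilization.
3. Test PGT145 binding before using that column, since some N156 mutants bind poorly and form more non-native particles. If binding is weak, consider 2G12, provided your Env binds it. Follow with size exclusion and confirm intact trimers by EM.
4. Incubate 10 µg trimer with 36 µg Fab in 100 µL overnight at 22°C. Dilute, fix for five minutes in 0.08% glutaraldehyde, quench with Tris, concentrate and stain.
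5. Check that the protomer reconstruction fits the new map. Also image parent plus Fab, and mutant alone.

Support is limited to a few macaque antibodies, and strain may matter, so try another Env background if this fails.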